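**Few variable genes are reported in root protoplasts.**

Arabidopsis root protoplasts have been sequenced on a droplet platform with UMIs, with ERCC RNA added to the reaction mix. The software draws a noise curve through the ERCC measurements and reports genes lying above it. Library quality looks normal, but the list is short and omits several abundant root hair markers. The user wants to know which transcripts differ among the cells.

**Likely cause.** The threshold is too high. ERCC molecules can scatter far more between droplets than endogenous transcripts, whose technical noise is nearly Poisson after allowing for depth. Fitting the plant genes instead would absorb real variation.

**Remedy.** Delete the ERCC rows and calculate the baseline directly.

1. Sum the remaining UMIs in each of the n protoplasts to obtain N_i.
2. For a gene with counts k_i, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), without logarithms.
3. Rank by V/M, which sampling alone puts near 1.
4. Score repeated simulations from Poisson(N_i × M) to select a cutoff controlling the false discovery rate. Abundant candidates should also exceed about 1 + 0.01μ, where μ is their mean count.

**Verification.** Weak genes should follow V = M on logarithmic axes. Leave any rise among abundant genes unfitted. Support comes from few controls and labs disagree, so check droplets loaded with uniform root RNA. That control cannot reveal uneven lysis, which may also raise scores.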